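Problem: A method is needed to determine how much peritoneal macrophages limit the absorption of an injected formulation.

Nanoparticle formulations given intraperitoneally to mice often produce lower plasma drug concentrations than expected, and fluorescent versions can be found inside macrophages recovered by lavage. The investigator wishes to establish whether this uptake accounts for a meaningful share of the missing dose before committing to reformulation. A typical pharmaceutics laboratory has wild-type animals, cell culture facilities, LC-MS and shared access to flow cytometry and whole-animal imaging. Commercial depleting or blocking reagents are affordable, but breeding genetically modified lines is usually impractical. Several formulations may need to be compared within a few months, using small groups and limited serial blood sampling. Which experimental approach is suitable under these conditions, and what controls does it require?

The best first approach is a quantitative lavage mass balance, using LC-MS to measure the percentage of the dose inside peritoneal cells. Fluorescence shows that uptake occurs, but bright cells may hold very little of the dose.

Dose three or four mice per formulation per time point, starting with 1, 4 and 24 hours. Collect plasma, lavage twice with 5 ml cold PBS containing 2 mM EDTA, and pellet the cells at 300 to 400 g for five minutes. Assay the washed pellet, supernatant, omentum, liver and spleen. The omentum matters because it traps particles, and stimulated macrophages adhere there and vanish from lavage.

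The essential controls are these:

- Spike formulation into ice-cold blank lavage and process it identically, to reveal particles that sediment or stick without being internalised.

- Measure extraction recovery in each matrix, using an internal standard.

- Sort or magnetically enrich macrophages from a subset to confirm which cells hold the drug.

- Give free drug i.p. and, if feasible, i.v. to identify poor absorption or first-pass loss unrelated to the particles.

Set a decision threshold beforehand, such as 20% of the missing dose. If cells and omentum together stay well below it, macrophage trapping is unlikely to justify reformulation, provided the drug is stable in cultured macrophages.

If uptake is substantial, test the lead formulation two to three days after i.p. clodronate liposomes, using the lowest effective dose from a pilot of roughly 15 to 100 µl. Compare plasma AUC with PBS-liposome and saline controls in five or six mice each, and check depletion and neutrophil influx by flow.

Clodronate also depletes liver and spleen macrophages, so higher exposure could simply reflect slower systemic clearance. Even the lowest of these doses can remove most Kupffer cells within a day, so check the liver in the pilot too. Whatever the dose, include i.v. formulation arms in depleted and control mice, and compare the dose-normalised i.p. to i.v. AUC ratios. A higher ratio after depletion supports a peritoneal barrier, whereas similar increases by both routes point to systemic clearance.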